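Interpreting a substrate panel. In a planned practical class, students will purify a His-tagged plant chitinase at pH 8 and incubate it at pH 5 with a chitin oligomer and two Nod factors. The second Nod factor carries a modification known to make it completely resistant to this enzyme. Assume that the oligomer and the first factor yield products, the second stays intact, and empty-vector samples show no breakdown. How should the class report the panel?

Most people would begin by comparing each trace with its empty-vector control and scoring the substrates as cleaved or uncleaved. That is the right approach here.

More work is warranted when a chitinase extracted at pH 8 and assayed at pH 5 digests oligomers but shows nothing on a Nod factor it might be able to cut. Real activity can go unseen in that situation. The usual procedure is then compared with extraction at pH 7.5, immediate glycerol addition and neutralisation, and assay of fresh enzyme at pH 7.

In this panel, the only intact substrate is already known to resist the enzyme completely. Its survival follows from its modification, and a second purification would have no hidden cleavage to uncover. Products from the first factor also establish that the preparation acts on a susceptible Nod factor and that the analysis detects the reaction.

The class should keep its protocol and report the oligomer and first factor as cleaved, and the second factor as resistant to this chitinase.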